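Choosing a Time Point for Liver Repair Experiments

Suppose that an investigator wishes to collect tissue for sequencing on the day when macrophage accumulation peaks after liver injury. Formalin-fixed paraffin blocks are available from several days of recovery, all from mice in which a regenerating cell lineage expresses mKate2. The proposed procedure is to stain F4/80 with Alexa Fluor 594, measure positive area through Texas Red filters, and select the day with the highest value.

Move the macrophage stain out of the Texas Red channel before ranking the days. Paraffin processing can leave mKate2 natively fluorescent, so expressing cells should be expected alongside Alexa Fluor 594. Thresholding then counts the stain plus all bright reporter lying outside it. As the labelled lineage expands, this surplus grows and can shift the apparent peak to the wrong day.

To select a replacement dye, dewax and rehydrate reporter-positive and reporter-negative sections from matching stages of injury. Mount them in DAPI alone and record all candidate channels with constant exposure and display settings. Alexa Fluor 647 is usually sensible, whereas Alexa Fluor 488 must compete with the liver's green autofluorescence.

Derive the cutoff from these slides, making sure that reporter alone contributes virtually no area in the chosen channel. Validate the antibody on reporter-negative liver, stain the series, and only then identify the peak.

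Persistence of mKate2 is known qualitatively from mouse airway. Weak expression, long fixation or heat retrieval may lessen it, and the unstained slides show whether it applies to these livers.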